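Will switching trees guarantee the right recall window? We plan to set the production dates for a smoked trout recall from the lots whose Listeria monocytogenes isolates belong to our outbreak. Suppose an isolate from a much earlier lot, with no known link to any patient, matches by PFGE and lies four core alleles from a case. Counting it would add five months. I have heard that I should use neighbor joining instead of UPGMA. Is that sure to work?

No, but use it. An unlinked PFGE match can be closer to outbreak isolates than some are to each other, and UPGMA on core genome MLST can put it inside their clade. Neighbor joining can recover the separation without new data. This is established in sequence type 5 with one scheme and software package, at an unknown frequency, so treat the error as possible for your trout.

Use assembly-based or summary (combined) allele calls, because neighbor joining can also fail on assembly-free calls alone. Ignore missing loci pairwise. Include the patients, about fifty source isolates, unrelated PFGE matches and an outgroup of the same sequence type. Then confirm with a whole-genome MLST or SNP phylogeny, either of which can separate isolates this close. A minimum spanning tree is no substitute, as it can blur the boundary even with whole-genome data.

Give the four alleles no deciding vote. Add the five months to the outbreak window if the earlier isolate falls within the confirmed clade and production records support the connection. Otherwise, handle that contaminated lot as a separate finding and trace its suppliers.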